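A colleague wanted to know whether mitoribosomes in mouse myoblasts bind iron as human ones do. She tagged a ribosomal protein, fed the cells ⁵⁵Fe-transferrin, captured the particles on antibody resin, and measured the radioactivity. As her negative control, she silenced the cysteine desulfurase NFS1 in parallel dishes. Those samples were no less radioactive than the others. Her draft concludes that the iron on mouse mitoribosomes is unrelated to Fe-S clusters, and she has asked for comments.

NFS1 belongs to the core Fe-S assembly machinery, so silencing it also disturbs iron regulation. The cells take up extra iron and deposit it in mitochondria, probably as aggregates that accompany large particles onto resin. This can replace or exceed whatever cluster signal was lost, which leaves her conclusion unsupported.

She should repeat the experiment by silencing the ribosomal proteins that ligate the clusters. The human structure can guide her choice, and she must cover every site, because an untouched cluster may keep its label. Her tag belongs on a nonligating protein, with an unrelated, identically tagged mitochondrial protein as the blank.

The comparison is valid only if total lysate radioactivity per milligram of protein stays similar. If it does, resin counts per milligram of input should start above the blank and approach it after silencing. Western blots will show whether bait recovery or ribosome assembly also changed.

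This contamination has not appeared consistently between laboratories. She can check her own myoblasts by measuring lysate iron and blank-resin counts with and without NFS1 silencing.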